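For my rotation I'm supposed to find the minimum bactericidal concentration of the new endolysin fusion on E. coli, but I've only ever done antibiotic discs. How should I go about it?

Use broth microdilution, then plate out the wells. The MBC is the lowest concentration that kills 99.9% of the starting cells.

1. Grow E. coli to mid-log phase and dilute to about 10^6 CFU/mL in Mueller-Hinton broth.
2. Make twofold enzyme dilutions in broth, 50 µL per well, from 256 down to 0.5 µg/mL. Use a polypropylene plate, since cationic fusions stick to polystyrene.
3. Add 50 µL of cells, which halves those concentrations. Include untreated, storage buffer and sterile broth controls.
4. Immediately dilute and plate the untreated control to get your starting count.
5. Incubate for 18 hours at 37 °C. The lowest concentration with no visible growth is the MIC.
6. Spread 10 µL from each clear well in duplicate and incubate overnight. Starting from 5 × 10^5 CFU/mL, about five colonies or fewer per plate meets the cutoff.

Repeat on three separate days, using a fresh enzyme aliquot each time.

Many lysins work poorly in broth, so if everything grows, expose washed cells to the same concentrations in 20 mM HEPES at pH 7.4 for two hours, then dilute and count. A fusion can fail in one buffer yet kill in another, so if killing stays weak, compare 20 mM Tris and HEPES, each at pH 7.4 and 8.0. Count at 1, 3, 6 and 12 hours against matched enzyme-free controls, then repeat the dilution series in the best condition. Adding 0.5 mM EDTA, with its own control, can also reveal weak activity. Ask which version your lab uses, and report the medium, pH and exposure time with your result.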